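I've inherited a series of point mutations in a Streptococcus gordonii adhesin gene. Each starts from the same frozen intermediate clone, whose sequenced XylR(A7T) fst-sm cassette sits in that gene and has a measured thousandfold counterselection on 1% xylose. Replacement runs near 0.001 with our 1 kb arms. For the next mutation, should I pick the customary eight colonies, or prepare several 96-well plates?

A small screen stakes everything on the selection, and inducible toxins can lose their grip when carried between hosts or loci. S. gordonii is a known example, since A7S, as good as A7T in S. mutans, gives almost no selection there. The reason is uncertain, but the trap always involves trusting performance from another setting or another allele.

Nothing is being carried anywhere in my case. The thousandfold figure belongs to this clone, with this cassette at this locus, and only the incoming fragment changes.

Recombinants and escapers should therefore be about equally common. Five colonies give a 95% chance of a hit, so eight are plenty. I'll pick those, with the normal no-DNA plate alongside, then check marker loss and sequence the mutation.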